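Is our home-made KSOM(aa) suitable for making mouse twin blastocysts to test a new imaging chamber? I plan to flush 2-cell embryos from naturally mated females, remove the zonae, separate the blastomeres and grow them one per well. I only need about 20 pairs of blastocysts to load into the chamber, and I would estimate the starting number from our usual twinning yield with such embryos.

Yes. The erratic blastocyst formation seen in home-made KSOM(aa) affects blastomeres separated from parthenotes. Yours come from matings, and split fertilized embryos form blastocysts well in that medium. They have fewer cells than they would in commercial single-step human IVF media, but you only need blastocysts to load.

Your usual yield comes from the same kind of embryo, so it is the right basis. Divide 20 by the fraction of collected embryos that normally give two blastocysts, allow for handling losses, and carry on with your own medium.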